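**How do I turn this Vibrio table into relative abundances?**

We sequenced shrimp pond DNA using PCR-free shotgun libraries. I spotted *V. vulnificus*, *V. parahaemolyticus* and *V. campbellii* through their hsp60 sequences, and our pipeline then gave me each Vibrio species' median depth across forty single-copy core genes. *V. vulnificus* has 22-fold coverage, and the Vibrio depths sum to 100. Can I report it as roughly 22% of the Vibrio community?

Your depths come from single-copy genes in PCR-free libraries, so yes, the usual calculation applies. Divide each species' depth by the summed Vibrio depth, which gives 22 / 100 here.

*V. vulnificus* and *V. cholerae* tend to be overestimated when abundance comes from Vibrio-targeted hsp60 amplicon counts. They carry that gene on both chromosomes, and the primers may favor them. You used hsp60 only to notice which species were present. Neither its copy number nor its primer affinity enters your estimate, and applying an amplicon correction would introduce an error.

Make the routine mapping checks. Confirm that reads were mapped competitively against all the relevant species, that ambiguous matches were handled consistently, and that coverage is spread across the markers. Flag any species supported by only a few genes. You can resample the markers to get an interval for each proportion.

Then report about 22%, describing it as relative genome abundance among the detected vibrios. That is the standard approximation to cell share, subject to ordinary extraction and genome replication effects.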